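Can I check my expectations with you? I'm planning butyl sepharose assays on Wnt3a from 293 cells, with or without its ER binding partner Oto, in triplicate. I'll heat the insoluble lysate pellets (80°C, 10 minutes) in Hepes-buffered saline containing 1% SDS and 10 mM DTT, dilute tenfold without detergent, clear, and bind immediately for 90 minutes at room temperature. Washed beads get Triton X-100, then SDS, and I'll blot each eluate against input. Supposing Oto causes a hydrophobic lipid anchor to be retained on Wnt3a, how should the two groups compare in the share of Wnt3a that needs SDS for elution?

I'd expect a larger share of Wnt3a to need SDS in the Oto group. A retained lipid anchor should grip the butyl groups more tightly, so more Wnt3a survives the Triton step, while without Oto relatively more should elute in Triton or never bind.

Could Oto itself be holding Wnt3a on the beads? That would need the complex to survive 80°C in 1% SDS and DTT, which should unfold both proteins and separate them. They would then have to refold and pair up again in a diluted extract still containing 0.1% SDS, which seems unlikely. A covalent anchor should survive that treatment, so the shift should reflect Wnt3a's own hydrophobicity.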